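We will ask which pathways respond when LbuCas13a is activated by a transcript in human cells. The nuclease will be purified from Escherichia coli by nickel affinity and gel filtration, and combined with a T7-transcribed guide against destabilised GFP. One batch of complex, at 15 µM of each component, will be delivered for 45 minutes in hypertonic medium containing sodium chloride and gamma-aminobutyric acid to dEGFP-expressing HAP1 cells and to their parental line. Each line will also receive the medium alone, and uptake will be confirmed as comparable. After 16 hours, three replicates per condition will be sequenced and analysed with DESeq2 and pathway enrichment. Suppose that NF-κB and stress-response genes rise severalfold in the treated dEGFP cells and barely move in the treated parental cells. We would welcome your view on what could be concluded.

Both halves of the complex could stimulate cells without cleaving anything. Nickel affinity and gel filtration can leave bacterial endotoxin, while T7 transcription produces 5′-triphosphate RNA and double-stranded by-products that innate sensors recognise. At 15 µM, these deserve consideration. However, the parental cells receive the same batch with comparable uptake and barely respond. Contaminants could explain the result only if the dEGFP derivative were severalfold more responsive to them than its parent. Clonal differences can occur, but such a large one is much less likely than activation by the intended target.

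The delivery medium also does more than carry protein. Sodium chloride and gamma-aminobutyric acid impose osmotic stress, which can induce NF-κB and stress genes. That exposure lasts only 45 minutes, is followed by 16 hours of recovery, and is matched by medium-only controls in each line. Those controls also account for any baseline burden of expressing and degrading dEGFP, so neither is a persuasive explanation.

Finally, activated Cas13a can cut bystander RNA, potentially making resistant transcripts appear induced after DESeq2 normalisation. Explaining a coherent, severalfold rise this way would require NF-κB and stress transcripts to be selectively spared relative to most genes. Many are normally short-lived, so real induction is more plausible, although the fold changes remain relative abundances.

The reasonable conclusion is that target-dependent activation of LbuCas13a induces NF-κB-associated and stress-response expression programmes in HAP1 cells at 16 hours. The appropriate test is the cell line by treatment interaction in DESeq2, with enrichment run on that contrast. Collateral RNA cleavage is the likely trigger, but these data do not identify the sensor or distinguish direct signalling from a response to ensuing cell damage. A catalytically inactive nuclease would extend the finding by establishing that cleavage itself is required.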